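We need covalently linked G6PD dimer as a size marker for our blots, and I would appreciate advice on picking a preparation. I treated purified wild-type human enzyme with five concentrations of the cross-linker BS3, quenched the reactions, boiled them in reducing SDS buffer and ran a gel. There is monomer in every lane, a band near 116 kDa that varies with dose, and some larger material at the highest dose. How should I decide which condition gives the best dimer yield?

Most people would choose the largest dimer fraction, and that is right here. Divide background-subtracted dimer intensity by total lane signal, including larger species, then repeat the best condition.

Extra slow dimer can signal a defect when G6PD variants enter an SDS gel unboiled and without cross-linking, since poor structural NADP+ binding yields dimers that resist dissociation. Labs disagree on that pattern, so check it against activity if you ever screen variants. You boiled cross-linked wild type, so your surviving dimer reflects covalent linkage, which is exactly what you want.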